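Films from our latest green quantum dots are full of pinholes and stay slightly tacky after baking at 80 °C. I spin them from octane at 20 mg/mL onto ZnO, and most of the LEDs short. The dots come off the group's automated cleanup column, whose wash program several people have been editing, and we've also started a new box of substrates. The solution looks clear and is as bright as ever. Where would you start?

I'd start with the column wash. Tackiness points to leftover octadecene or free ligand, which won't bake off at 80 °C and can leave the solution clear and bright.

- Precipitate a portion with ethanol or acetone, redissolve at 20 mg/mL, and spin it beside the untreated dots on old and new substrates. A dry, continuous film after cleaning implicates the column.
- If so, restore and lock the last good program, or lengthen the wash. If it's a bead column washed with methanol, check that a short ethanol wash follows, since ethanol removes oil and ligand better. Proton NMR reveals residual octadecene near 4.9 and 5.8 ppm.
- If pinholes follow the new substrates, solvent clean and UV-ozone them before depositing ZnO.
- If dry films show specks or comets, use a 0.2 µm PTFE filter.

Meanwhile, one or two manual precipitations should rescue this batch. More can strip ligands and cost brightness.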